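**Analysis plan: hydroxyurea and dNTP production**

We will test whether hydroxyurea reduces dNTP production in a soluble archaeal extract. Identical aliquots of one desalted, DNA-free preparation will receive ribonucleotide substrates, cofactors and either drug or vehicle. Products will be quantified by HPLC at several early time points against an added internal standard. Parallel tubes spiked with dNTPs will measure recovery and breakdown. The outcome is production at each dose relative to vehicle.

We will compare production rates directly. In living cultures, slowed replication can leave unused dNTPs to accumulate, while death or rising NTPs can mimic depletion, making intact cell counts necessary. These reactions contain neither cells nor replicating DNA, so those complications do not arise.

We will fit product against time over the linear range and divide each treated slope by the vehicle slope. With comparable recovery and breakdown, lower slopes will indicate reduced synthesis. Because reported hydroxyurea responses are mixed, the analyst should confirm the outcome with an independent extract.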